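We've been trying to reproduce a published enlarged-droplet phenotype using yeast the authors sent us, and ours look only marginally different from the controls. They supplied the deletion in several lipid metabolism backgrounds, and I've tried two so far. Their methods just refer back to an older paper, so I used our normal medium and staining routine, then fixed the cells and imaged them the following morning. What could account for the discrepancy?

My best bet is the medium, especially its inositol content. In seipin and several phospholipid synthesis mutants, giant droplets form in low-inositol defined medium, while YPD or extra inositol gives smaller, often clustered ones. Try synthetic medium with only the inositol in standard yeast nitrogen base (about 11 µM), and no added choline.

The other candidates, in order, are:

- Growth phase. Enlargement is often clearest in stationary cells, so sample at 24 and 48 hours as well as in log phase.
- Background. Strains making little triacylglycerol, such as dga1Δ lro1Δ, may have too little lipid to show it. Start with the one in the published figure. If that is dga1Δ lro1Δ, also try 24 hours at 37°C, which raises steryl esters and can expose a defect that looks mild at 30°C, at least in seipin mutants.
- Fixation and storage. These can distort droplets and weaken staining, narrowing the difference. Image live after 10 minutes in 1 µg/ml BODIPY 493/503.

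To separate these in one experiment, grow that strain and its matched parent in your usual medium and in low-inositol medium with and without 75 µM extra inositol. Image live at each time point, and fix one aliquot for the next morning. Score the percentage of cells with a droplet over 1 µm, since mean diameter can hide a few giants.

Meanwhile, ask the authors for their exact recipe, growth temperature and harvest OD. If nothing brings the phenotype out, confirm the deletion by PCR and request a fresh isolate.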